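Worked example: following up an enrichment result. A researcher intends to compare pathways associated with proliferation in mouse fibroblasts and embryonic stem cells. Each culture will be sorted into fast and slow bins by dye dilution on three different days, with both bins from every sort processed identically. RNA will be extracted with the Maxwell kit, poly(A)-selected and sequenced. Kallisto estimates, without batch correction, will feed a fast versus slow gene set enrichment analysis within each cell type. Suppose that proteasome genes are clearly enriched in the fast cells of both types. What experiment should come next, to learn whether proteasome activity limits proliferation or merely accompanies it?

Before building on the enrichment, it is worth asking whether differences between preparation days could have produced it, given that there is no batch correction. Each day contributes both a fast and a slow bin, processed identically, so shared day effects fall on both sides. They mainly add noise. A false enrichment would need a bias that repeatedly favours the fast bin in both cell types, which day variation is unlikely to supply. The result is a reasonable basis for follow-up.

The greater risk lies in interpreting a perturbation. Proteasomes are essential, so strong inhibition will stop growth whether or not their activity is normally limiting. You need modest changes around the normal level, ideally in both directions.

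I would next titrate proteasome activity in both cell types and measure the growth response. Confirm with an activity probe or peptide substrate that fast and slow cells actually differ in activity per unit protein. Then use low-dose bortezomib, backed by partial subunit knockdown, to bring fast cells down to the slow cells' level. Measure division rate, cell counts and death, plus pluripotency markers in the stem cells. Alongside this, try raising activity in slow cells, for example with inducible PSMD11 or active NFE2L1, and verify the increase.

If small reductions slow division without killing cells and increased activity accelerates it, proteasome activity is limiting. If growth stays flat across the natural range and falls only with severe inhibition, the enrichment accompanies proliferation without setting its rate.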